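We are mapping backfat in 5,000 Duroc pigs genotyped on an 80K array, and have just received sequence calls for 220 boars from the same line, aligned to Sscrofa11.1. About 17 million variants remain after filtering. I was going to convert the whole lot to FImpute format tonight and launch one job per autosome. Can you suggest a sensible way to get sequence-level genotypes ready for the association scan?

Add one quick step before converting. Bin the array positions and sequence positions into consecutive 1-Mb windows, and plot each count relative to its chromosome median. Look for dips in array coverage, above all where sequence counts spike. Your filters will not reliably remove these blocks, yet just one can stop FImpute for the whole chromosome, and hunting for it afterwards is slow.

Launch the jobs with that list beside you. For any that aborts, cut its most extreme block from the boar genotypes, target genotypes and map, renumber the markers, and resubmit before blaming memory. Record the interval as untested.

Keep the remaining blocks flagged, because too few markers means poorly resolved haplotypes even in a successful job. Experience of these crashes comes from sheep and cattle, and no density cutoff is established, so check your pigs directly. Use five-fold cross-validation, reducing each held-out set of boars to the 80K markers. Average the correlation between true and imputed genotypes within each window, and distrust backfat signals wherever it is under roughly 0.7.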